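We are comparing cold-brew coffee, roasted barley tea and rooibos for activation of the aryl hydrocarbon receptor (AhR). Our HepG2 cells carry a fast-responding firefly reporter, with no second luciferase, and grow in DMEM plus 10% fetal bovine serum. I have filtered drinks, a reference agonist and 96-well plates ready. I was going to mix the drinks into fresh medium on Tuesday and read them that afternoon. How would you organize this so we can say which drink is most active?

A quick run in fresh medium could make an active drink look inert and produce a different winner next week. DMEM alone can raise AhR reporter output a few hundredfold over phosphate-buffered saline (PBS), and wrapping the bottle in foil does not prevent it. Your bovine serum may cancel a third of that background or almost all of it. Changing the exposure fluid matters most.

Plate the cells in their usual medium on Monday. On Tuesday, make up the drinks in warm calcium- and magnesium-free PBS, starting at 10% by volume. Pilot further dilutions to find doses that neither harm cells nor saturate the response. Keep solvents identical throughout, for example 10% water and 0.1% DMSO.

Assign at least three wells each to vehicle, drinks and reference agonist, then duplicate that layout with 10 µM CH-223191, an AhR antagonist. Remove the medium, wash gently with PBS and add 100 µL of treatment. After four hours at 37°C, check that the cells are still attached, draw off the liquid gently, lyse and read.

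Without Renilla, you need a parallel viability plate. Divide each reading by the average vehicle reading in the same fluid. A fall with antagonist points to AhR, though leftover signal does not exclude it.

Before naming a winner, repeat the comparison with pure adult human serum replacing PBS. Its baseline is only slightly higher, yet agonists can trade places, so attach the fluid's name to every ranking. Verify positives through CYP1A1 mRNA in either fluid, and choose serum for CYP1A1 protein or longer treatments.

The evidence is thin and comes from carcinoma cells, so measure your own background. On several days, run vehicle with and without antagonist in both fluids and your medium. You want a consistently low reading that the antagonist hardly changes. Treat close results as unresolved, and avoid conclusions about people who drink these beverages.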